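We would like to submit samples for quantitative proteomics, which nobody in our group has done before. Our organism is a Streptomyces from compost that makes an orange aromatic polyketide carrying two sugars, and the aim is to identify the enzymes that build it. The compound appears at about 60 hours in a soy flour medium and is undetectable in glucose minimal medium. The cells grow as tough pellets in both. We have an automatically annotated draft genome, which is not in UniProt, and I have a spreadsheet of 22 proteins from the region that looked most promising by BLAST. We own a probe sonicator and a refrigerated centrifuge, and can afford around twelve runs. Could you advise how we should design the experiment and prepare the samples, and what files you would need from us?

I'd use the twelve runs for label-free quantification, ideally DIA, with four biological replicates each of soy at about 36 hours, soy at 60 to 66 hours, and minimal medium at a growth phase matching the later harvest. Proteins rising in both comparisons are your best candidates.

1. Pilot the timing and extraction first. Use springs or baffles to loosen pellets, and clarified soy medium if production holds, because soy protein can swamp yours.
2. Harvest about 100 to 200 mg wet mycelium at 4 °C, wash three times in cold PBS and freeze. Assay every flask for the compound.
3. Sonicate in 1 mL of 100 mM Tris, pH 8, with protease inhibitors, on ice, in 10 second bursts totalling three minutes. Add SDS to 2 to 4%, heat at 95 °C for five minutes and clarify at room temperature. If pellets survive, grind them in liquid nitrogen.
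4. Measure protein by BCA, check a gel and submit about 50 µg each on dry ice, confirming the buffer beforehand.
5. Send the complete predicted protein FASTA, GenBank or GFF annotation, a sample sheet and your 22 candidates with matching identifiers. The search needs the whole proteome plus soybean and contaminants, as 22 proteins alone would give unreliable matches.

Run antiSMASH too and list every type II PKS region, since moderate BLAST matches reflect ancestry more than product. If only a weaker match has both a complete PKS core and genes for your sugars, provisionally assign it the whole molecule. That clue doesn't always hold, so look for neighbouring genes induced together and confirm with a ketosynthase knockout.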